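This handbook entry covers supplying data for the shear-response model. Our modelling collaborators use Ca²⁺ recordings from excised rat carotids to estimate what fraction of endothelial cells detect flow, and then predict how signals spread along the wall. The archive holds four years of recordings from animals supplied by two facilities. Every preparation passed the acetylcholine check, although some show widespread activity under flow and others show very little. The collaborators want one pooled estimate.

1. Trace how each rat was killed before pooling anything. Some pentobarbital formulations almost erase flow responses even in washed tissue, and the model would mistake drug-silenced cells for cells that cannot sense shear.
2. Retrieve the brand, manufacturer, batch and excipients. Generic name and dose are insufficient, because Pentoject suppresses the response and Euthatal does not.
3. Tabulate flow and acetylcholine responses separately for each method and product. Suppressed arteries still respond to acetylcholine, so passing that check does not clear them. Review perfusion records too, since failed flow delivery looks similar.
4. Base the estimate on rats killed with CO₂ or a validated product. Set aside the rest by drug history, whatever their response, to avoid selecting on the outcome.
5. Validate a product by comparing it with CO₂ in a few rats, using agonist-free flow at 2–2.5 dyn/cm². Nearly all cells should respond. Evidence on brands is sparse, so each new formulation needs its own check.
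6. Fill gaps using approved CO₂ euthanasia, and tell the modellers what was excluded, because their predictions inherit any bias in this fraction.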